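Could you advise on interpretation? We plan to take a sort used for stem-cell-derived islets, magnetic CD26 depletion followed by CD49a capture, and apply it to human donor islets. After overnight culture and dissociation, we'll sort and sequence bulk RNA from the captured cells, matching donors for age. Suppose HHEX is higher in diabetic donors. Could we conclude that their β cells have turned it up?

You would be letting surface markers define a cell type in material for which you haven't validated them. Markers often belong to more populations than their reputation suggests. Cancer researchers discard CD45-positive blood cells as leukocytes, yet some tumor cells carry CD45, probably picked up from leukocyte vesicles, and are discarded too.

There the misfiled cells are lost, whereas yours would be sequenced. HHEX is characteristic of δ cells, so a larger δ share could look like induction in β cells.

In stem-cell-derived islets, δ cells can accompany β cells through this sort and form roughly a sixth of the product. The mechanism is unconfirmed and findings differ between labs, so for donor islets this is a suspicion to test. Stain a sparsely plated aliquot from each donor for insulin and somatostatin, with DAPI. Count several hundred cells and compare somatostatin-only fractions between groups. Before crediting β cells, co-stain HHEX with each hormone to see which cells contain it.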